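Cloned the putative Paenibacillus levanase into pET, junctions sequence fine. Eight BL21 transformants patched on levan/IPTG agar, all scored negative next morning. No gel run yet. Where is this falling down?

Most likely at the plate test, which can miss a perfectly good clone if you score only clearing. BL21 secretes little protein, and partial digestion by an endo-levanase can make high molecular weight levan agar cloudier. I'd check these in order:

- The readout may be failing. Look again and count turbid halos as candidates too. Appearance may vary with enzyme and levan, so confirm by TLC of melted plugs, looking for oligosaccharides absent from distant or empty-vector agar. If nothing shows, leave fresh patches for two or three days at 25 to 30°C, rescore, then flood with 95% ethanol to precipitate intact levan. Keep a master plate and include the parent Paenibacillus, if active.
- The protein may be insoluble or toxic. Induce gently, and if it has a predicted signal peptide, try recloning without it.
- It may not be expressed. Confirm that the host is BL21(DE3), since plain BL21 lacks T7 polymerase, then check the frame and sequence the whole insert.
- It may prefer another substrate, so try inulin and sucrose too.

One lysate experiment should separate these. Induce two clones and an empty-vector control at OD600 0.6 with 0.1 mM IPTG, overnight at 18°C. Sonicate, and run soluble and pellet fractions on a gel. Incubate lysate and medium with 0.5% levan at pH 6 and 37°C for one hour and overnight, then measure reducing sugars by DNS against time-zero blanks.

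Active lysate means the clone is fine and you can skip plates. A band only in the pellet points to folding, for which an MBP fusion is a good fallback.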